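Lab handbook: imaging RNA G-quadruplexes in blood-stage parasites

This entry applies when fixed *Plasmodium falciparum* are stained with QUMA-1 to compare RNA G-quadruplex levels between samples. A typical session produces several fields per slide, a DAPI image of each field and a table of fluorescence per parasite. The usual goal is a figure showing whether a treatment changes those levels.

A figure made straight from that table would probably credit RNA with light from DNA. Although RNA-selective in human cells, QUMA-1 appears to give substantial nuclear, DNase-sensitive staining in these parasites. The evidence is sparse and offers no correction factor, so run these controls.

1. Prepare parallel permeabilised slides of matched stages, because DNA content increases with maturation.
2. Incubate for one hour at 37°C with DNase (about 0.12 U/µl), RNases A and T1, both treatments, or buffer alone. This step matters most, because it identifies the signal's source.
3. Apply 1 µM QUMA-1 and DAPI, leaving an extra slide unstained for background. DAPI locates nuclei and shows whether the DNase worked.
4. Measure nucleus and cytoplasm separately where resolvable, since nuclear brightness can hide cytoplasmic changes.
5. Calculate (buffer-only − digested)/(buffer-only − unstained) to gauge roughly what each enzyme removes. Staining that resists both suggests incomplete digestion or nonspecific binding.
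6. Count only RNase-sensitive, DNase-resistant staining as candidate RNA quadruplexes. If the digestions were skipped, make no claim about their abundance.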